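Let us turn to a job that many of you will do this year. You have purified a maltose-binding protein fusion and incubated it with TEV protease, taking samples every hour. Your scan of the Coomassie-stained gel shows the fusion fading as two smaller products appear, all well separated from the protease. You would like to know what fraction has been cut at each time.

Can we trust these bands? On a Western blot we would need an independent check, since an antibody may respond very differently to a protein and its fragments, even when they share its epitope. But our signal comes from Coomassie, so there is no antibody to favor one form. Do ordinary densitometry. Stay in the linear range, subtract background, and divide each intensity by that form's calculated mass. Choose one product, and divide its amount by the sum of that product and the remaining fusion. That is your approximate fraction cut.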